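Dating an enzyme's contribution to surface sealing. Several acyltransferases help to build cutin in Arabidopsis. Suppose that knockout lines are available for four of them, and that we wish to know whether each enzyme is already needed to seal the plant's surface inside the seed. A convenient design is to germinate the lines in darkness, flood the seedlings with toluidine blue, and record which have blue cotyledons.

A blue seedling shows that a leak exists, but does not date it. In one cutin-biosynthesis mutant, and possibly others, etiolated cotyledons take up excess dye although fully expanded, immature embryos stain roughly as wild type does. The embryo must therefore be tested directly.

Mark flowers at anthesis and harvest when wild-type embryos have fully expanded and exclude dye. Dissect knockouts, wild type and the leaky line ale1-4 together, rejecting damaged specimens. Matching their stages is essential: normal uptake first declines appreciably at mid torpedo and continues downward, so a merely delayed embryo can look defective.

As a starting treatment, immerse the embryos for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween-20, and rinse five times in tap water. Provided that both controls behave, score about 30 per line.

Excess staining places the defect before germination. Where only seedlings stain, expose fresh mutant and wild-type embryos for longer. If they still match, record that knockout's leak as detectable only later, and leave the enzyme's embryonic role open.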